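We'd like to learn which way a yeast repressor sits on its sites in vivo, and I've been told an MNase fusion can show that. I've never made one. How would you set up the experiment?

Make two strains, with MNase fused to either end of the repressor at its own locus, keeping the native promoter. The end held closest to DNA is likeliest to show direction. Start with a linker of about 33 residues, including 3×FLAG. Shortening it need not sharpen cuts and can abolish them, probably because MNase cannot reach DNA. Check that repression survives. Include a free nuclear MNase control.

For ChEC-seq, permeabilize log-phase cells with 0.1% digitonin, add 2 mM calcium, and stop aliquots in EGTA at zero, 30 seconds, one minute and five minutes.

Align strong motif matches by direction and plot fragment ends at 30 seconds, since late, poor-motif peaks may be nonspecific. Excess cutting on one flank locates the tagged end, especially if the other fusion favors the opposite flank. Symmetric cuts may just reflect a flexible tail.

You need an asymmetric motif, because palindromes average the signal away. If both termini are far from the DNA-binding domain, insert MNase beside it instead.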